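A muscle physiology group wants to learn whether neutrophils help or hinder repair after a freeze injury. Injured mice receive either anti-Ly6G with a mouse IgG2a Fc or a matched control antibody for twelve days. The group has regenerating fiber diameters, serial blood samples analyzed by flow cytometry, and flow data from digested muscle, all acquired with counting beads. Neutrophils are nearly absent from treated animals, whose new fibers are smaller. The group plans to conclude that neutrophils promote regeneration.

Start with what generates the difference between groups. As a rough model, write

ΔD = aΔN + bΔM,

where D is fiber diameter, N and M are tissue neutrophil and monocyte numbers, and a and b are their unknown effects per cell. Assigning ΔD to neutrophils requires the second term to be negligible. Showing that monocytes survived does not achieve this, since ΔM can be positive. Murinized anti-Ly6G can eliminate neutrophils while increasing monocytes in blood and inflamed skin. That evidence is limited and does not establish what happens in muscle, so ΔM must be measured.

1. Injury itself recruits cells, so compare each antibody with its own injured isotype group.
2. Repair reflects the entire dosing period, so examine blood at baseline, a day after every injection and immediately before the next. Examine muscle at the end.
3. Bound antibody hides Ly6G. Within live CD45+ CD11b+ cells, define neutrophils as Ly6C-intermediate and Siglec-F-negative, and also CD115-negative in blood. Use CD115 for blood monocytes and high Ly6C for those in muscle.
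4. The equation concerns numbers, so calculate cells per microliter and per muscle. Removing a fraction f of leukocytes multiplies all other percentages by 1/(1−f).
5. Divide treated by control counts and attach confidence intervals. Neutrophils must stay low, and monocyte ratios must lie near one in both compartments, judged against control variation. A broad interval settles nothing.
6. If monocytes increased, one equation contains two unknowns. Obtain another by repeating with rat 1A8 and recounting both populations. It depletes less efficiently and may not spare monocytes. Should it fail, apply the same checks to genetic neutropenia.

Smaller fibers under both regimens support a role for neutrophils. Smaller fibers with only the murinized antibody could reflect either deeper depletion or added monocytes. If monocytes were stable from the start, this concern requires no repeat.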